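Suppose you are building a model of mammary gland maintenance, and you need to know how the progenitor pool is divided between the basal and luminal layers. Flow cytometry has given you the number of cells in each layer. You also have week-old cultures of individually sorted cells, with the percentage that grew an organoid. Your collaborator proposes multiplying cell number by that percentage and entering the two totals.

Think about what a cell must do to enter that percentage. It must found a clone, and the clone must grow large enough to see. Basal clones usually manage it, whereas perhaps half of productive luminal clones do not. Your model would therefore give the basal layer too large a share, and every prediction would inherit the error.

So go back to the living plates. Dissociate each well, whether or not you see anything there, and move its contents into a separate colony assay. Dilute only the large clones. About a week later, divide the wells that gave epithelial colonies by all the wells you tested. That is the frequency to multiply by cell number.

Next, divide each clone's colony count by the fraction you plated. That is its output, and the distribution belongs in a separate parameter.

Could you just double the luminal figure? No, the evidence for that factor comes from one culture system. Remember, too, that culture can awaken latent potential. If your model concerns pre-existing activity, run colony assays on freshly sorted cells as well.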